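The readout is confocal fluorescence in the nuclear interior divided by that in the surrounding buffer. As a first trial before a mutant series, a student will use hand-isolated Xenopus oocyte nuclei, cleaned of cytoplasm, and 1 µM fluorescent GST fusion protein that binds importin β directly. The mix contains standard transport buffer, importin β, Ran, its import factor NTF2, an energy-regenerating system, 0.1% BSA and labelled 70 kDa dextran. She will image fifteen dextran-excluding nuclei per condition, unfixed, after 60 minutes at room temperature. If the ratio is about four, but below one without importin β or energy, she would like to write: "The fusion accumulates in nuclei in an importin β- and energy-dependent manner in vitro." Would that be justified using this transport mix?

The ratio compares fluorophore concentration inside the nucleus with that in the bath. Confocal sampling of the interior of so large a nucleus separates this from binding at the envelope, and unfixed imaging avoids redistribution during fixation.

Several things besides import could put signal inside. A torn envelope would admit the fusion, but dextran exclusion screens out such nuclei. Free dye or small fluorescent fragments could diffuse in, but they would approach a ratio of one. Autofluorescence, or passive entry followed by binding to nuclear contents, could give more, but would also appear without importin β or energy. None explains a ratio of four that falls below one in both omissions.

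The next issue is whether the mix can support import once the cytoplasm is removed. Importin α is unnecessary because the fusion binds importin β directly. Ran, NTF2 and energy are supplied, and the exchange factor RCC1 is a resident nuclear protein. No soluble RanGAP or RanBP1 is added, but a pool of RanGAP stays attached to RanBP2 on the cytoplasmic face of the pores, where RanBP2 also provides Ran-binding domains. The Ran cycle can therefore be expected to run. Inefficient recycling, or loss of nuclear factors over the hour, would weaken accumulation and could not create the stated pattern.

Finally, 0.1% BSA gives little colloid osmotic support, so the nuclei may swell. Swelling cannot concentrate cargo fourfold, however, and any resulting rupture would admit dextran. It might affect absolute rates, but the sentence claims only accumulation and two requirements, each tested directly by omission. Fifteen nuclei per condition should readily resolve a difference of this size.

If the results come out as described, the sentence is justified with this transport mix, and the trial can proceed as planned.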